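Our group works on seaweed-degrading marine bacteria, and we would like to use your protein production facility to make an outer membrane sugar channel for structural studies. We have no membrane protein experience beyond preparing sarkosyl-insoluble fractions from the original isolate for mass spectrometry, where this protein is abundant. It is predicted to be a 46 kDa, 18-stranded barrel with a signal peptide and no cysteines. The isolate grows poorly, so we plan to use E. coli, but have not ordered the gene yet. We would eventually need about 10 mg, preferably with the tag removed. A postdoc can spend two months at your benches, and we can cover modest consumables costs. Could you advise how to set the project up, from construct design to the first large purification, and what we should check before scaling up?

I would export the protein to the E. coli outer membrane, keeping refolding as the fallback. Two months is realistic for a first purification, although 10 mg may take several batches.

1. Order the gene before the visit. Confirm the signal cleavage site with SignalP and your peptide data, then have a codon-optimised construct made with a PelB signal, His10 tag, short linker, TEV site and mature protein. Leave the C-terminus untouched because it guides membrane insertion. Order a signal-free version too.

2. Spend two weeks on 50 mL trials in C43(DE3) and a porin-deficient BL21 derivative. Induce at OD600 0.6 with 0.1 or 0.4 mM IPTG, comparing 20 °C overnight with 30 °C for four hours.

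3. Check folding by anti-His blot of boiled and unheated membranes. A mobility shift or heat-sensitive oligomer is encouraging, although some folded barrels show neither. Your native fraction is a useful comparison on a stained gel. Sarkosyl insolubility alone proves little, since inclusion bodies also pellet.

4. Screen extraction of total membranes with 1% LDAO, 1% DDM and 3 to 5% Elugent in 20 mM Tris pH 8, 300 mM NaCl. Compare totals with supernatants after 45 minutes at 100,000 g. Your sarkosyl step suits many porins, but can leave one made in E. coli hard to extract even when it works in the native organism. Keep it only if portions with and without it give similar recovery.

5. Purify from 1 L by nickel affinity and gel filtration, using 0.1% LDAO or 0.03% DDM. Trial TEV at 1:10 by mass overnight, preferably in DDM since some detergents inactivate it, followed by reverse nickel purification.

6. Scale up once you have a symmetrical peak, a week's stability, successful cleavage and identity confirmed by mass spectrometry, watching for OmpF and LamB contamination. At a final yield of 0.5 mg per litre, you would need 20 L.

If little folded protein appears by week four, even from untreated membranes, express the signal-free version as inclusion bodies, dissolve them in 8 M urea and screen twentyfold dilution into 0.5% LDAO or DDM. Detergent will probably be your main consumables cost, so buy in bulk only after the pilot.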